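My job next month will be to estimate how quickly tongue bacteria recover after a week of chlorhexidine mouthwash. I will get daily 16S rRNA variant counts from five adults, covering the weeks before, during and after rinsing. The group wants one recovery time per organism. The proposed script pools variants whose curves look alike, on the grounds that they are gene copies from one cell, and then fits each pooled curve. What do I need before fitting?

The script decides what an organism is from curve shape alone. On human tongues, some variants from separate families track each other almost perfectly, so a fitted recovery time could belong to two bacteria, with one name lost from the results.

I'll use correlations within each adult, in counts and proportions, just to shortlist pairs. After classifying them against a curated oral reference, I'll BLAST both sequences against whole genomes of their taxa and near relatives, noting the best full-length hits per genome.

Variants that fit different taxa and match each other's genomes poorly get their own fits. Below roughly 90% is clearly poor, given that copies usually agree at about 99%.

A pair found in one genome gets a provisional joint fit if its read ratio stays near the copy ratio throughout. Drift beyond counting and technical noise, or either variant thriving alone, means two fits.

Similar variants with no common genome remain unresolved, as the strain might simply be unsequenced. For those I'll deliver both pooled and separate recovery times.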